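A hasty reader takes two extra upper bands on a PCR gel for new splice variants. But when two variants differing by a large segment are amplified together, their strands can pair into looped hybrids, which run slowly, probably because of their shape.

An enzymologist can be similarly misled after adding excess iron to an oxygenase that makes an endoperoxide, a ring containing an oxygen–oxygen bond. The iron probably breaks that bond, leaving an isomer of identical mass. The chemistry differs, but each procedure manufactures something that is then credited to biology.

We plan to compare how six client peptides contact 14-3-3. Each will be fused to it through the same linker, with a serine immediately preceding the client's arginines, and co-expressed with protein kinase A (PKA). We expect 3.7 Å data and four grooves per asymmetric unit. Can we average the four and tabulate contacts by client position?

Averaging presumes that an active preparation yields a single species. Wherever it has several possible targets, it can yield several, which a coarse measurement may misidentify.

| Part | PCR | Oxygenase | Fusion |
|---|---|---|---|
| Active step | Reannealing | Added iron | Kinase |
| Unplanned target | Other variant's strand | Peroxide bond | Linker serine |
| False conclusion | New variant | Wrong function | Linker contacts credited to client |

Unlike hybrids on a gel, a wrong occupant would give no separate signal, since its phosphate fills the normal pocket.

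Assign before averaging. Limited evidence suggests that PKA can modify a linker serine with arginines downstream, and that this stretch can bind 14-3-3 in reverse, displacing the motif. Calculate maps without peptide. For each groove separately, count residues along the density from the connected subunit's conserved C-terminal tryptophan, including symmetry mates in the search. Build every feasible site in both directions and refine identically. Pool only grooves with the same supported assignment, and remake ambiguous fusions with linkers lacking serine and threonine.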